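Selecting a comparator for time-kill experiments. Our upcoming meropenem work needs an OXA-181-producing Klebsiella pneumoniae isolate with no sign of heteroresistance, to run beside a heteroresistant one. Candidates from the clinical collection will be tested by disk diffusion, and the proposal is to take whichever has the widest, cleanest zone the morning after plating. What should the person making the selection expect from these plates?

Expect that a promising candidate may look different a day later. With OXA-181 producers, zones that are clear at 20 hours can contain colonies by 40, even at susceptible-range diameters. The frequency is unknown, so test several candidates and allow the extra day.

1. Use Mueller–Hinton agar, 10 µg meropenem disks and 37 °C, since a different agar might alter the timing. Include a susceptible strain to check the disks. A disk holding 10 µg meropenem and 5 µg avibactam is an optional control, as the late growth requires avibactam-sensitive beta-lactamase activity.
2. Record diameters at the standard time. Breakpoints apply only to that reading.
3. Photograph at 20 hours and list clear candidates as undetermined. The picture lets you recognize new growth later.
4. Incubate those same plates and the controls to a total of 40 hours. This step matters most, because without it an isolate that grows late could become the negative comparator for the whole project.
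5. Inspect the susceptible strain first, and repeat the run if its zone contains growth. A clear zone there weighs against spontaneous drug decay alone, although a candidate could still be destroying the drug on its own plate.
6. Mark candidates with in-zone colonies as presumptively positive and note the time. The colonies may be a resistant subpopulation or ordinary survivors regrowing after local drug depletion.
7. Before using any such isolate as the heteroresistant partner, verify the colonies' species and promptly measure their minimum inhibitory concentrations alongside the parent's. Clearly raised values support that use. Unchanged values suggest depletion or unstable resistance, so record only late growth pending population analysis profiling.

Choose the comparator from candidates still clear at 40 hours. Because that does not exclude heteroresistance, label it "screen-negative at 40 hours" in the project records.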